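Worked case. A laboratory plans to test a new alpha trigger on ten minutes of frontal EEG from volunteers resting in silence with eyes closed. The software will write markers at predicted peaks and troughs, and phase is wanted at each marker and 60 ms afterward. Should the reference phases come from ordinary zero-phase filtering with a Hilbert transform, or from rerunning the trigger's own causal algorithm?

Reading phase just after a trigger calls for thought, because a two-sided filter imports whatever comes next. When triggers deliver loud sounds, correctly opposed conditions can seem about 40° apart by 60 ms, although a causal estimate puts them near 170°. The evoked response probably bleeds backward, making good targeting look bad.

That requires an evoked response, and these triggers only write markers in a file. The signal after each marker is more of the same resting rhythm, so later samples improve the estimate. Rerunning the trigger's algorithm, meanwhile, would repeat its errors and flatter its accuracy.

Use the zero-phase method at both times. Filter the continuous record around each person's alpha frequency, take the Hilbert angles, and report bias and consistency against the targets at the markers.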